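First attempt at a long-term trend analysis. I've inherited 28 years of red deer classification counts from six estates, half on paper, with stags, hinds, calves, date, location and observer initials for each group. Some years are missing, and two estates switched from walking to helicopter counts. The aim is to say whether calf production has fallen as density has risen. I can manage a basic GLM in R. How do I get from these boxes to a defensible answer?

Aim for a model of calves per hind against earlier hind density, with one row per estate per year. A GLM will get you most of the way.

1. Chart which years, seasons and methods you have for each estate. Ask the stalkers about changes in boundaries, feeding and sheep, and request cull records.

2. Scan the sheets and enter one row per group, with its sheet number, method and any unclassified animals. Re-enter a random 10% to check errors, and leave missing years as NA. Take one estate right through first to test your layout.

3. Keep counts from a consistent season and total them, recording the date as days since that season began. Timing can push the ratio either way, because calves die but the share of mothers in visible groups may also change. Late winter ratios reflect survival as well as births, so call them recruitment.

4. Calculate hinds per km², provided the counts covered a known area completely. Otherwise you need separate census figures. Use the previous year's density, because having the same hind count on both sides can manufacture a negative relationship.

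5. Plot ratio, density and count date through time for each estate, marking the helicopter switches. Flying can find more hinds and identify fewer calves, mimicking the very effect you are testing. If dates drifted steadily, their effect may be inseparable from the trend.

6. Start with glm(cbind(calves, hinds) ~ lag_density + estate + method + day + year, family = quasibinomial), with day and year numeric and centred. Keep day even if it is nonsignificant, so its uncertainty carries into your intervals. Exponentiating the density coefficient gives the multiplier on calves per hind for each extra hind per km².

7. For the final version, use glmmTMB with a beta-binomial family, adding a random year effect and one winter weather measure chosen beforehand. Check residuals for autocorrelation.

8. Refit using walking counts only, then with a two-year lag, then dropping each estate in turn. Report predicted calves per 100 hinds at low and high density for the same count date, with 95% intervals.

A decline that survives those checks is defensible. If density rose in step everywhere, you may be unable to separate it from other long-term changes. Larder records then help most, since falling pregnancy rates in yearlings and milk hinds would independently support food limitation.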